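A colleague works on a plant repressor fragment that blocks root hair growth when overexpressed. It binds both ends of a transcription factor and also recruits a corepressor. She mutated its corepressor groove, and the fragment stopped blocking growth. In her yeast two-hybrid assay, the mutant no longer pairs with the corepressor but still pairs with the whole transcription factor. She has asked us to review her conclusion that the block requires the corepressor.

Most people would repeat the whole-protein test on more stringent plates, but one surviving contact can keep yeast growing after the other is lost. Instead, test the wild-type and mutant fragments against the whole factor and versions lacking each end in turn. Keep the fragment boundaries used in plants, and check expression and autoactivation. If the mutant fails with a deletion that wild type binds, it has also lost a target contact, so either loss or both could explain the restored growth. Credit the corepressor only if both contacts survive individually.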